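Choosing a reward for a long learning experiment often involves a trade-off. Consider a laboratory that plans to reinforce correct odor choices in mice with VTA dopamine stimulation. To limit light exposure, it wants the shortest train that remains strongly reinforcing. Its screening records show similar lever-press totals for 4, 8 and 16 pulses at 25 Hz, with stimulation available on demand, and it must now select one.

The customary choice is the shortest train that matches the highest press rate, but on-demand stimulation can make a weak train look as good as a strong one. Both drive the mouse near its physical limit. Four pulses might pass this screen and then fail once rewards are spaced apart.

Repeat the screen without cues, adding a 1 s lockout from the end of each train. Give each candidate its own session, with 10-minute blocks at 0, 1, 3, 10 and finally 0 s to check recovery. Using square-rooted presses from the second half of each block, test the within-animal interaction between train length and lockout. Select the shortest train that holds up at a wait where weaker ones fall away, then confirm it at the odor task's actual trial spacing.

That confirmation matters because tolerance for waiting varies between laboratories. In mice, 3 s can cut pressing by roughly two thirds even for 16 pulses, whereas gradually trained rats can sustain 20 s intervals. Effort also needs piloting. Fifteen presses per reward can extinguish mouse responding, while ratios of 5–10 can separate frequencies in rats and may or may not separate durations.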